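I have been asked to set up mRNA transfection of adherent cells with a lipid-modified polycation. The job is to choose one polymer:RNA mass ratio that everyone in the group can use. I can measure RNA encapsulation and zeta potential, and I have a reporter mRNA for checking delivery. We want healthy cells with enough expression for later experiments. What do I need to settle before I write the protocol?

My instinct is to take the least polymer that binds the RNA and gives a positive charge, since polycations are toxic. But those checks can pass the harsher preparation. In adherent lung cancer lines, C14-PEI at ratio 4 and pH 7.4 encapsulates nearly all the RNA and reads about +40 mV, yet forms micron-sized aggregates. It is more toxic than ratio 8 and also much brighter, so my reporter could mislead me too. Aggregation is the likely cause, though whether it acts through settling or membrane disruption is unresolved. I can't assume that diluting aggregates would make them behave like small particles.

That behavior is established for C14-PEI in those lines, so my own system needs a test.

First, I'll find the lowest ratio that binds nearly all the RNA. I'll prepare that, twice that and four times that, keeping the RNA dose fixed.

Next comes the measurement my plan was missing, which is diameter. I need it after complexation and again in culture medium.

Then I'll measure viability and our functional endpoint, with medium-only wells for background, untreated cells for a baseline and polymer-only wells for the carrier's own toxicity. This will reveal a bad ratio without telling me why it is bad.

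If the lower ratios are larger and more toxic, I'll raise the ratio first. Acidic mixing is my fallback. With C14-PEI, mixing ratio 4 at pH 5.4 also restores small size and viability, but sacrifices more expression.

If the lowest ratio stays small, is tolerated and delivers enough, I'll keep it. If everything is dispersed, toxicity climbs with polymer and polymer alone reproduces it, I'll reduce polymer. If every ratio aggregates or harms cells, I'll change the mixing conditions or dose and retest.

The protocol will specify the lowest ratio that stays dispersed, is well tolerated and meets our endpoint.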